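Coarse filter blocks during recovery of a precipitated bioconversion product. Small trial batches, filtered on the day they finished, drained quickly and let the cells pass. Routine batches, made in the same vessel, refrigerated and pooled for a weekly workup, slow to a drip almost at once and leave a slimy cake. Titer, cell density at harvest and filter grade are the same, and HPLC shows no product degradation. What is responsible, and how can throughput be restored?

The likeliest cause is the refrigerated hold, probably through cell lysis. Released DNA and debris form a slime that blinds a filter which intact cells pass through. The best fix is to filter each batch on the day it finishes, then pool the washed cakes for the weekly workup. If broth must wait, keep it to two days at most at 4 °C, and check that yours tolerates even that.

To confirm, split one batch and filter equal volumes per filter area, fresh and after storage. Warm two stored portions to room temperature and give one DNase I (about 10 µg/mL with 2 to 5 mM magnesium chloride, near neutral pH) for 30 to 60 minutes. If only that one drains well, DNA is responsible, and the same treatment should rescue your stored material.

If warming alone helps, cold viscosity or fine precipitate formed on chilling is contributing, so filter warm. If neither helps, look under the microscope for debris, fine crystals or contaminants that could be making slime. If even fresh material blocks at the routine loading, you need more filter area. Seeding the culture for larger crystals can worsen clogging, possibly by spreading growth over many small particles. This may depend on the product, so try it only alongside an unseeded control.

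For stubborn batches, let the product settle or spin it gently, decant, and resuspend it in water before filtering. Use gentle vacuum, because pulling harder compresses the slime. Failing that, add 1 to 2% w/v Celite and recover the product from the cake with a solvent.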